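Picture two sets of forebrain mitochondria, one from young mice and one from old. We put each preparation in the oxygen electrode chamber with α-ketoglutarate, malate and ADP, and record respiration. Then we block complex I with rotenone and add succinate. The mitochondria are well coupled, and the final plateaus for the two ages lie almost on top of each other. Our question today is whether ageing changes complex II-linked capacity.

We cannot tell yet, because what went in before rotenone still matters. α-Ketoglutarate favours formation of oxaloacetate, which inhibits complex II, whereas glutamate removes it by transamination. In brain, you may lose two fifths of the rate or more, enough to hide a modest deficit. So repeat with 10 mM glutamate and 2 mM malate, leaving out α-ketoglutarate, then add ADP, rotenone and succinate, and compare those plateaus. The mechanism is inferred and the evidence is narrow, so run both mixtures on each preparation to see the effect for yourself.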